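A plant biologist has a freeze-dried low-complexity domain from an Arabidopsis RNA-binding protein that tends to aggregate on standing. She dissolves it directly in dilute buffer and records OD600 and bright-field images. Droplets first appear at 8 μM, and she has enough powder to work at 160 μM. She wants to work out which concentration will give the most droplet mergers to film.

Conservation of protein gives the equilibrium droplet volume fraction, φ = (C − Csat)/(Cdense − Csat), using the total, saturation and dense-phase concentrations. This seems to favor 160 μM.

However, n droplets per unit volume with radius r give φ = (4/3)πr³n, so mass balance cannot distinguish a few large droplets from many tiny ones. Size depends on growth, and a sticky domain dissolved at high concentration can stall almost immediately as specks that never merge.

Turbidity is roughly proportional to nσ, where σ is the scattering cross-section. For particles far smaller than the wavelength, σ scales as r⁶, so turbidity scales as φr³. Smaller droplets can therefore outweigh extra material. A faint sample may be far above saturation, and dilution can make it cloudier by letting droplets grow.

She should therefore test 8, 16, 32, 64 and 128 μM at matched final pH and age, choosing by diameter and the fraction of contacts that merge. Any fusion window may be narrow and low. Stalling is not established for her protein, so she should also dilute the top sample twofold and watch several minutes for growth.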